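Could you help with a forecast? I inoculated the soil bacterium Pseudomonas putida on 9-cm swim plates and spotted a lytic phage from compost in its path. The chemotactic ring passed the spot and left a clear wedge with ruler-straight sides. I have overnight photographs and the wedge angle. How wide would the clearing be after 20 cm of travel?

Measure that directly, because the widening may be temporary. Killed cells leave attractant uneaten, which steers both flanks inward. They can rejoin beyond the reach of your dish, leaving a narrow infection traveling with the front.

Inoculate near a corner of a 24-cm plate, spot phage 2 cm ahead, cover with mineral oil, and photograph for about 48 hours. Report a steady width only once the gap at the front plateaus and infection keeps pace. If you simulate this, use multistage infection and separate nutrient from attractant, or the model can miss closure too.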